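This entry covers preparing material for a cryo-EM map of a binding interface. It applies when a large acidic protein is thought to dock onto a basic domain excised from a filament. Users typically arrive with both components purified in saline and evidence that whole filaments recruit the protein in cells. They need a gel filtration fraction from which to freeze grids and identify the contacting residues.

1. Dialyze, combine and fractionate in 20 mM HEPES, pH 7.2, plus 5 mM NaCl. The customary 50 mM, or even 10 mM, can screen the attraction and leave no interface to image. Stop if proteins aggregate.

2. Supply twofold excess basic domain, and write off whatever adsorbs, because preserving binding comes first.

3. Choose fractions by SDS-PAGE against individual controls, since a vanished peak proves nothing.

4. Before freezing, verify binding by low-salt thermophoresis, including a charge-neutralized variant, because artifacts can be imaged too.

5. Test salt increases gradually, since evidence for these limits is sparse.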